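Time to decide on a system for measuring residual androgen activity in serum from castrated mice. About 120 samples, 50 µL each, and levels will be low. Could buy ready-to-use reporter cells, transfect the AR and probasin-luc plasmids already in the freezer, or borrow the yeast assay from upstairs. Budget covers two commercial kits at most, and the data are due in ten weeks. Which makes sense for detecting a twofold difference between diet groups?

I'd buy the reporter cells for their sensitivity and consistency, but pilot first, because castrate serum may fall below detection in all three systems.

1. Check capacity and serum tolerance. Duplicates of 120 samples plus standards need about four 96-well plates, so you need multi-plate kits.
2. Test spare pooled castrate serum at 5 and 10%, with and without enzalutamide, against DHT standards in matching stripped serum. You need suppressible activity that would still be quantifiable if halved.
3. If that works, run duplicates with diet groups balanced across plates, and compare DHT equivalents.

Use your plasmids if kit capacity falls short and they pass the same pilot. Some natural promoters barely respond to subnanomolar DHT. This varies between labs and may not apply to probasin, so check your lowest standards alongside a borrowed tandem-element reporter. Yeast is usually less sensitive. If the pool is undetectable, ask an LC-MS/MS core about pooled samples, or compare seminal vesicle weights if available.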